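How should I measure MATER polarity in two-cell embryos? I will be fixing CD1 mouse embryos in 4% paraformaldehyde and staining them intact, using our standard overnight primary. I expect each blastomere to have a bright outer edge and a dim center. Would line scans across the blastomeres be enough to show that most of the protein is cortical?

A whole-mount image is the product of where the protein was in life and everything that happened between fixation and mounting. For MATER in these embryos, overnight primary incubation yields a false cortical ring with little signal inside. Line scans would faithfully measure that artifact.

Instead, fix, permeabilize and wash fresh embryos, then immediately apply primary for just one hour at room temperature. Wash, give an hour of secondary, wash again and mount that day. Expect staining across the cytoplasm. A mild apical excess may be real, since lattices are denser there.

Not every lab gets the same result, so leave some embryos from the same fixation in primary overnight and scan both sets without changing the settings. If only those develop the bright shell, you can attribute it to processing. Should your short stain also show cortical enrichment, confirm it on sections, where the middle of the cell is directly exposed.

Draw your line scans on the promptly stained embryos, and call MATER cortical only if sections agree.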